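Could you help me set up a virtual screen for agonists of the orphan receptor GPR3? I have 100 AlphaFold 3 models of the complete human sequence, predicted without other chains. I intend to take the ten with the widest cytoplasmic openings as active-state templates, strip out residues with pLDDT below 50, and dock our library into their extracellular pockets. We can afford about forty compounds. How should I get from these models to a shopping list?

Rebuild the templates before you dock. AlphaFold 3 sometimes fills the effector cavity with the receptor's own disordered tail, so choosing the widest models may select for that artifact. Stripping low-pLDDT residues would erase the evidence while leaving the helices, and possibly your docking pocket, distorted.

1. Display all residues and see whether the widest models are those with the tail inside.
2. Locate the end of helix 8 from related structures and the fall in pLDDT. Delete the tail beyond it from the input sequence, then run 20 seeds with five models each.
3. Confirm that helix 8 folds and that moving the cut a few residues changes little.
4. In both ensembles, measure the 3.50 to 6.36 and 5.58 to 8.47 Cα distances, plus two across the ligand pocket. The size of the tail's effect is not established, so this comparison is your estimate.
5. Choose truncated models that resemble experimental active structures, checking whether the N-terminus obstructs the pocket. If none qualify, use an experimental active template.

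Then dock, buy diverse compounds that score well across templates, and assay them. Even persistent opening may reflect training bias.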